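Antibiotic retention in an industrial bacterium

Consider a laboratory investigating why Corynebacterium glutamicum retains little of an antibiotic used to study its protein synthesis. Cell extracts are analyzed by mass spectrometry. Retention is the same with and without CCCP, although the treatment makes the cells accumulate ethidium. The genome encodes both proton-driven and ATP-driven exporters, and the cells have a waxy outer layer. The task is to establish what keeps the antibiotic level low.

A dye control establishes that an inhibitor affects the dye. It cannot guarantee a response from another substrate, so this result gives no reason to favor ATP-driven export. Such false negatives have limited documentation, in mycobacteria, and must be checked genetically in other organisms.

The central measurement is the effect of losing a transporter, before and after active transport has been stopped. Deplete candidates from several families, then treat half of each culture with 4% paraformaldehyde for one hour. Expose both portions to antibiotic, initially 20 µM for four hours, and give two cold washes. With signals normalized to an internal standard, calculate:

A = pellet signal / (initial medium signal × optical density)

R = A(depleted) / A(undepleted)

Efflux predicts a reproducible R above one in living cells alone. Gross envelope defects survive fixation and raise both ratios. Verify that fixed cells still reveal a known wall defect with ethidium but no longer respond to CCCP.

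Complementation completes the argument: active protein should reduce retention, whereas an equally expressed inactive mutant should not. The fixed comparison is unreliable when uptake or breakdown requires metabolism.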